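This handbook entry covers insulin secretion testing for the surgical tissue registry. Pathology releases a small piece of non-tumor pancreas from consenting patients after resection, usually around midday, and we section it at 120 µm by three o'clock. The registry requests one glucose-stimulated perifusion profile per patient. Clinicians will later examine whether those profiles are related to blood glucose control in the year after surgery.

Sectioning at three puts any evening assay within hours of the blade. At that stage, glucose responsiveness is temporarily reduced, and preincubation and washout appear too brief to restore it. A preparation effect could enter the registry as poor patient function.

1. Culture the slices for about 24 hours before testing. This recovery period is the step that matters most.
2. Use 35 mm gas-permeable perfluorocarbon dishes coated with collagen and fibronectin, with no more than three slices in 1 mL. Slice interiors can run short of oxygen in submerged transwells.
3. Use BrainPhys containing 5.5 mM final glucose, 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. Include 100 µg/mL soybean trypsin inhibitor and 10 µg/mL each of aprotinin and chymostatin, because pancreatic enzymes digest the tissue.
4. Incubate humidified at 30 °C in atmospheric oxygen. Replace the medium every 8–12 hours to renew nutrients and remove released enzymes.
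5. The following afternoon, shake the slices in Krebs buffer with 3 mM glucose for 60–90 minutes at 37 °C. Load three or four per chamber and flush with the same warm buffer for 90 minutes at 100 µL/min to settle basal release.
6. Collect one-minute fractions during 3 mM glucose, 16.7 mM glucose, a return to low glucose and 30 mM KCl. The KCl tests release on direct depolarization.
7. Divide each fraction's insulin by the basal mean and record the area under the curve. Record absolute values too, since leakage depresses the ratio. Look for stable basal release and clear responses, without requiring a biphasic shape.

The evidence behind the rest is narrow, and surgical tissue may behave differently from organ donor tissue. Check it by assigning consecutive slices from early specimens to evening and next-day runs. Do not assume that 24 hours is optimal or that rested values equal secretion in the patient.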